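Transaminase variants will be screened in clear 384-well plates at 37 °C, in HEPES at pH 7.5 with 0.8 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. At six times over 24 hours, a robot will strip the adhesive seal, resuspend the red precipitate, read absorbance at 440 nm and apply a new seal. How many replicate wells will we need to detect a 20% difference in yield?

Replicate numbers depend on what each reading represents, and these readings come from an insoluble material in a vessel whose top is repeatedly thrown away. Suspended solids deflect light as well as absorbing it, and solids that stick to a cover go out with it. Averaging reduces noise but corrects neither bias.

Here the red suspension will give errors of uncertain direction, while any deposit on a stripped seal will be missing from all later readings. Even closely agreeing replicates could misstate the gap between variants.

In 96-well plates, this precipitate becomes quantifiable when shaken upside down against clear adhesive film, where it builds a transparent coat. That may transfer to your format, but surface tension can hold liquid at the bottom of narrow wells, so run a pilot first.

1. Seal once with optically clear adhesive PCR film and record a baseline.
2. Invert the plate and confirm that liquid touches the adhesive in every well without leaking. If it doesn't, use 200 µL in 96-well plates.
3. Shake film side down at 37 °C, starting at 600 rpm.
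4. Turn upright for each 440 nm reading, measure through the original film at several positions, and invert again. Delete the robot's stripping and mixing steps.
5. Check that 0.1–1.0 mM pyruvate standards, treated alike for about 24 hours, give a straight line.
6. Calculate replicate numbers from the spread among quadruplicates read through their film.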